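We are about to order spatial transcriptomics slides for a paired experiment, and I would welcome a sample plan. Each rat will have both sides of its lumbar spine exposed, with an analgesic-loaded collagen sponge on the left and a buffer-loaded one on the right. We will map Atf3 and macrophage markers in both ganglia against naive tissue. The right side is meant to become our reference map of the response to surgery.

Reserve slides for additional rats given the same bilateral exposure and no sponges. Those should supply your surgical map. The right-hand ganglia sit near buffered collagen, which can attract macrophages without evident contact, and pairing cancels that shared effect without ever measuring it. Finding Atf3 beside macrophage markers will not prove a surgical origin either. An implant-free operation can yield comparable ATF-3 with a lighter infiltrate.

Treating the rat as the replicate, compare sponge-free with naive for surgery, right side with sponge-free for the implant, and left with right for the analgesic, assuming it stays local. If the second comparison shows more macrophages but similar Atf3, do not attribute them to surgical injury alone.

Cover approximately days 1, 3 and 7, as macrophages lag behind injury markers. On adjacent sections, count ED1-positive cells per area of ganglion and nerve, since transcript levels may understate the change. Consult inflammatory genes and pain timing before calling it pathological.

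Few data exist on this effect, so try the inexpensive staining with your sponge first.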